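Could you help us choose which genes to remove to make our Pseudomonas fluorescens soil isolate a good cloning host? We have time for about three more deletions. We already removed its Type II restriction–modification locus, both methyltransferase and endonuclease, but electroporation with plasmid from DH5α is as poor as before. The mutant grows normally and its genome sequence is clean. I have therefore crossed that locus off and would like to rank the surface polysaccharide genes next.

Keep that locus on your list, because the ranking depends on a barrier you have not yet measured. Losing the methyltransferase can derepress a methylation-dependent nuclease that attacks DH5α plasmid. One strong barrier may have replaced another, with normal growth and no extra mutation. How often this happens is unknown, so check your isolate.

1. Spend your first deletion on the endonuclease alone, starting from the wild type.
2. Prepare one plasmid containing the recognition site from DH5α, the wild type and your existing mutant. Electroporate each preparation into all three Pseudomonas strains.
3. Using unprotected plasmid, divide transformants per microgram in the endonuclease-only mutant by those in the wild type. This is fold restriction, and it should approach one with wild-type plasmid.
4. Check whether the whole-locus mutant prefers its own plasmid to methylated preparations. Express the methyltransferase while growing its competent cells, alongside an empty-vector control. Improvement with methylated plasmid alone supports a second barrier.

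If fold restriction is large, the endonuclease-only strain may already be your host. If it is tightly around one, move on to the polysaccharides.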